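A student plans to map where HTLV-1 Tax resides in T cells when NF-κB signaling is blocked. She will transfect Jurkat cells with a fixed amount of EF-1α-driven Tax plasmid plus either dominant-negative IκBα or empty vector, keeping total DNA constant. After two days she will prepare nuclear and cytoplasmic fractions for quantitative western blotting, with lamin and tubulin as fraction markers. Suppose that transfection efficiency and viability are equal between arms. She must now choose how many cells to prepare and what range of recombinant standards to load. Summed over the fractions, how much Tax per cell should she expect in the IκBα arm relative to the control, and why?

My starting point is that equal plasmid, transfection efficiency and viability ought to give equal Tax. Promoter choice could upset that, since the CMV promoter responds to NF-κB, but EF-1α is largely independent of it. Competition from a second expressed construct should be modest, and summing fractions cancels simple redistribution. So I expect roughly similar Tax mRNA in both arms.

The blot measures protein accumulated over two days, however, and that also depends on translation and turnover. Tax is hardly a neutral reporter here. It strongly activates NF-κB, so the control cells will have that whole program running while the IκBα cells won't. Tax is also ubiquitinated and held in complexes with NEMO and other adaptors, and NF-κB controls the expression of several ubiquitin editing and autophagy proteins, including A20 and p62. Blocking the pathway therefore changes the machinery that handles Tax itself.

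Which way would that push it? Dominant-negative IκBα acts downstream of IKK, so Tax can still engage the kinase complex, but it loses whatever support the induced genes and the activated cell state provide. The likeliest relationship seems to me positive feedback, in which Tax drives NF-κB and NF-κB activity helps maintain Tax protein, although results from different labs disagree on that second step. A constitutive promoter would offer no protection against breaking that loop.

I would expect less total Tax per cell in the IκBα arm, possibly severalfold less, most likely through reduced protein stability. I'm moderately confident of the direction and unsure of the size. As a planning margin, she should prepare enough cells to quantify each fraction at a tenth of the control signal, and run standards from above the control level down to about a thirtieth of it, so that a faint fraction isn't mistaken for relocalization.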